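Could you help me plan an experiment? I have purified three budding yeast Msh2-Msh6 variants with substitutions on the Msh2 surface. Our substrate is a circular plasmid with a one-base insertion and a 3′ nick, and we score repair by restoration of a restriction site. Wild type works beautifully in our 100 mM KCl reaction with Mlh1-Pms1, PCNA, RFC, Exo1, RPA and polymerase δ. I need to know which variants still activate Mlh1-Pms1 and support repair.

Run each variant beside wild type at both 100 and 140 mM total KCl. Your present buffer can make an activation-defective protein look entirely normal, possibly by stabilizing weakened contacts. An endonuclease-dead control will not warn you, because that misleading repair still requires active Mlh1-Pms1.

1. Work out total salt at every stage. Multiply each addition's salt concentration by its volume, sum the products, and divide by the reaction volume. Protein stocks count: 2 µL containing 200 mM KCl adds 20 mM to a 20 µL reaction. Top up each tube to its target.

2. Start near 0.2 nM Exo1 with 5 nM DNA, and adjust until little repair remains without Mlh1-Pms1. Excess Exo1 can excise the long way around your plasmid.

3. Preincubate DNA, Msh2-Msh6, Mlh1-Pms1, PCNA and RFC for ten minutes at 30 °C with ATP, 4–5 mM magnesium and 0.5 mM manganese, then add the other proteins. Divalent metal must be present, although manganese may not help every preparation.

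4. Measure repair at both salt levels. If wild type weakens at 140 mM, use the highest intermediate level that preserves its activity.

5. Measure nicking at those same levels, leaving out Exo1, RPA and polymerase and probing the nicked strand after denaturing electrophoresis. Thirty minutes of nicking can reveal a partial defect that two hours of repair understates.

6. Calculate (mutant − background)/(wild type − background) from at least three experiments, and report each ratio with its salt concentration. A ratio that drops as salt rises marks a salt-sensitive defect.

The evidence for this masking is narrow, so treat 140 mM as a starting point and titrate if the answer is unclear. Finally, test any variant that passes in yeast, since these reactions do not demand every function that cells need.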